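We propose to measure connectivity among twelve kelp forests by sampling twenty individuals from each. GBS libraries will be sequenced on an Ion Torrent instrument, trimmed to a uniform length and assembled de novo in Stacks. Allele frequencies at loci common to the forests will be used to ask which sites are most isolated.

Consensus sequences will be named by individual, pooled as FASTQ and merged with ustacks -m 1. The conventional cstacks merge leaves out shared tags in some land-plant datasets. To learn whether this extends to Ion Torrent kelp data, we will compare both merges, at equal settings, on our deepest and most divergent samples. After requiring 70% presence, we will use blastn to keep one tag per group of at least 98% identity, since near matches suppress SNP discovery. Connectivity will be estimated from reads aligned to that collapsed reference.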